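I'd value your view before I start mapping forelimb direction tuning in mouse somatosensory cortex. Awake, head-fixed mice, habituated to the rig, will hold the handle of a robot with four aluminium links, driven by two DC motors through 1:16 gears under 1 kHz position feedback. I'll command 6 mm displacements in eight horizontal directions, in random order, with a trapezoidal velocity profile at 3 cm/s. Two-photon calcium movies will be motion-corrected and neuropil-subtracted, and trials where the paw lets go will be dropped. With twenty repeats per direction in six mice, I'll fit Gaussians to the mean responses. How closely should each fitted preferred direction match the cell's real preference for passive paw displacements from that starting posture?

Let's put the mouse and the robot side by side. The limb is stiffer in some directions, so it could deflect or slow the handle unevenly. Passive resistance over 6 mm is roughly tens of millinewtons, with active pulls perhaps reaching a few hundred. A small motor giving roughly 5 to 10 mN·m, geared sixteenfold through links of about 5 cm, supplies around 1.5 to 3 N. Each movement lasts about 200 ms, allowing 200 feedback updates. Even a 0.2 mm sideways error turns the path only 2 degrees, against 45 degree spacing. We would need errors near a millimetre to matter, which is unlikely and would show in the encoder traces.

Could the calcium signal distort things? It outlasts the movement and may compress strong responses, but that mainly changes tuning width and leaves the peak in place. Random ordering spreads any carryover across directions.

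We should therefore expect the fitted directions to match the real preferences closely, within roughly 10 to 15 degrees for clearly tuned cells, with response noise setting the limit and weakly tuned cells faring worse. Provided we wrap the Gaussian around the circle, the plan is sound as it stands.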